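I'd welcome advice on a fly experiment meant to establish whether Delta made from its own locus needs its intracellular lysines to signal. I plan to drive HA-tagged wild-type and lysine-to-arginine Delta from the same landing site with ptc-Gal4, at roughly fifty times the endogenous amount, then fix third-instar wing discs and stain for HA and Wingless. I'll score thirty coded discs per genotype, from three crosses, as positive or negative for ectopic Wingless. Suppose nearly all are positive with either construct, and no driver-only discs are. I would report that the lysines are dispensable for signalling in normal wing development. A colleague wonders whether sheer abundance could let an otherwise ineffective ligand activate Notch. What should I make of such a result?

Wingless switches on once Notch activation passes a threshold, and scoring discs as positive or negative records only whether that threshold was crossed. Your colleague's concern matters if a badly weakened ligand could cross it at your dose, and a fiftyfold excess makes that quite plausible. As a rough illustration, a variant with 5% of normal activity could supply two and a half times the normal signal, yet fail when made in endogenous amounts. The real response isn't linear, partly because abundant Delta inhibits Notch in its own cell, but that makes extrapolation harder still.

The shared landing site doesn't rescue the comparison, because both constructs have reached the ceiling of your score. The negative driver-only discs show that the transgenes cause the response, and HA staining shows that the proteins are made. Neither distinguishes a fully active variant from a feeble one, and more discs wouldn't either.

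To answer your question, knock matched wild-type and lysine-to-arginine versions into the Delta locus. Test them as homozygotes or over a null allele, using clones if the animals die, and measure Wingless at the dorsoventral boundary along with adult veins and margins.

From the result you describe, you could report that Delta lacking these lysines can activate Notch when heavily overexpressed. You could not conclude that they are dispensable in normal wing development.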